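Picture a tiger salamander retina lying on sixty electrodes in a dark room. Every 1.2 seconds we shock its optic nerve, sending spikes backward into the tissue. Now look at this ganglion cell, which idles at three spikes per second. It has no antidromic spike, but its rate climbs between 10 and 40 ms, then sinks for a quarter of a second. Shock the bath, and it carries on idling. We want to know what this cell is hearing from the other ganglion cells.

Most of you will say that its neighbors excite it through gap junctions. It's an attractive idea, but what have we shown? We detected no spike coming back along its axon, and we know the nerve has to be stimulated. Both could be true if stimulating the nerve briefly made this cell easier to fire.

So we keep the cell, add 100 micromolar meclofenamic acid to close the junctions, and deliver another 100 to 200 shocks. We compare the climb and the sag, each on its own, with the 320 milliseconds before the shock.

What should you expect? The sag goes, so the drug is working. And the climb stays! Coupling alone is therefore unlikely to account for it. The sag is our better evidence of feedback, particularly since blocking inhibition with picrotoxin and strychnine also removes it.

Have we proved an intrinsic change? No. The evidence is slim, some junctions may stay open, and we haven't excluded excitatory synapses or efferents. Nor have we questioned coupling in natural firing. Just remember that two phases need two tests.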